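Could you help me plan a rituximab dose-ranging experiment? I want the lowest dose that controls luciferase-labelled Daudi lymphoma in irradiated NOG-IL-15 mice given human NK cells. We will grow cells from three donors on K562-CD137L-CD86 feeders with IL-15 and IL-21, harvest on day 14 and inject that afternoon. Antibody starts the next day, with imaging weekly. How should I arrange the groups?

Change the culture schedule first. Wash the cells on day 11 and keep them in cytokine-free medium until day 14. Cells taken straight from cytokines cause weight loss 24–48 hours after transfer, drastic with some donors, so you could lose animals just as antibody dosing begins. Resting prevents this while preserving persistence and activity with anti-CD20. Weigh the mice before transfer and daily for at least three days, applying your humane endpoints. Then build the dose curve with rested cells throughout, representing every donor at each dose, including zero antibody.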